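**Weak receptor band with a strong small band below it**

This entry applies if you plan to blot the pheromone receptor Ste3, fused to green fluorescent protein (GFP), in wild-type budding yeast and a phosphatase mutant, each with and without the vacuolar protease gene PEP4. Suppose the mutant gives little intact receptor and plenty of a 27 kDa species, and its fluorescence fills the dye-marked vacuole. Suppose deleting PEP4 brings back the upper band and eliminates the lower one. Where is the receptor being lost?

**Diagnosis.** The receptor is being degraded in the vacuole.

Recovery after PEP4 deletion misleads when it is the sole evidence for a location, or when the recovered protein lies elsewhere. The overexpressed adaptor Aly2-GFP is such a case in budding yeast without the phosphatase Sit4. It rises sharply when PEP4 is removed, but it occupies the cytoplasm and no GFP accumulates in vacuoles.

Your fluorescence fills the vacuole, which settles the question of entry. Ste3 is membrane cargo that normally travels there after endocytosis. Vacuolar proteases digest the receptor and spare the tightly folded GFP, leaving the 27 kDa species. Its disappearance without Pep4 shows that the cleavage depends on those proteases.

**Action.** Finish the standard analysis with the same blot and images.

1. Choose an exposure in which neither band is saturated. A clipped GFP band would understate how much receptor has been processed.

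2. Measure the intact fusion and free GFP in all four lanes, subtracting the local background from each.

3. Normalize the intact fusion to your loading control. This describes how far the receptor falls in the mutant and how much returns without Pep4.

4. Calculate free GFP / (free GFP + intact fusion) within each lane. Both bands come from one sample, so loading differences cancel.

5. Compare the fractions. A higher value in the mutant than in wild type, falling toward zero without Pep4, supports increased vacuolar breakdown as the reason for the weak receptor band.

6. Present the GFP and vacuole images next to the blot, keeping the 27 kDa region in view so that readers can see both delivery and cleavage.

**Resolution.** The small band is an expected digestion product, and the samples do not need repeating. Report that Ste3-GFP undergoes Pep4-dependent degradation in the vacuole, and continue with the project.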